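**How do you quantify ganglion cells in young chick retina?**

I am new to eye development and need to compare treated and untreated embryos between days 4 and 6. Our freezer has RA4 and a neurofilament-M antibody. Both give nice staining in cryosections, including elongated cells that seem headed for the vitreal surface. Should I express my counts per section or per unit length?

**Best answer:** Your choice of antibody matters much more than the denominator. Both of yours temporarily stain future photoreceptors and bipolar, horizontal and amacrine cells, along with ganglion cells. Those elongated cells could easily be amacrine or horizontal precursors, which take the same inward route. The overcount with neurofilament has not been quantified, but is probably substantial.

Order Islet1 (or Hu C/D) and Prox1 antibodies. In thin confocal planes, count cells positive for the first and negative for Prox1, from one retinal surface to the other. Counting per unit length is fine if you match Hamburger–Hamilton stage and central position and use one marker throughout.

For day 6 embryos, or any whose treatment advances development, also discard cells with choline acetyltransferase or compare against Brn3a. Otherwise the first cholinergic amacrine cells will slip in. Test specificity in each group by confirming that your marker stays separate from AP2α, and do not extend this approach to day 7.

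With only your current antibodies, you can report nothing more specific than mixed neuronal precursors and young neurons.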